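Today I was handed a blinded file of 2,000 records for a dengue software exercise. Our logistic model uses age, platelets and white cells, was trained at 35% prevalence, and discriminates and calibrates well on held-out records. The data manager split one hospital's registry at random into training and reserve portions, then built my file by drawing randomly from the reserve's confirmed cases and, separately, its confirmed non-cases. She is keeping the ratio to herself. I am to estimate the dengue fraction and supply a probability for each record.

Expectation-maximisation (EM) is the standard tool, so is there any reason to distrust it here? It goes wrong when predictors within cases or within non-cases differ between the training and target populations. Between hospitals, referral habits, analysers and competing fevers can all cause that, and EM turns the differences into a false prevalence change. I would then need confirmed local diagnoses.

These records, though, were drawn at random within each diagnosis from the same registry as the training data. Apart from sampling noise, only the mixing ratio has changed. EM's assumption holds by construction, and the model is calibrated, so I will go ahead.

1. I will score every record to obtain p, set t = 0.35, and start the prevalence estimate π at t.

2. For each record, I will calculate a = pπ/t and b = (1 − p)(1 − π)/(1 − t). Its adjusted probability is q = a/(a + b).

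3. I will replace π with the mean of q and repeat step 2, always using the original p, until π moves by less than 0.000001.

4. To get a 95% interval, I will resample both the training data and the blinded file 1,000 times, refit the model and rerun EM each time, and take the 2.5th and 97.5th percentiles. A bootstrap cannot expose bias from site differences, but there is only one source population here.

5. I will hand back the converged π, its interval and the final q for every record.

Simply averaging the original predictions would leave the answer pulled towards 35%, so the iteration is worth doing. There is no need to order new tests or ask for any records to be unblinded. My report will say that the estimate describes this assembled file, since its ratio was chosen by the data manager.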